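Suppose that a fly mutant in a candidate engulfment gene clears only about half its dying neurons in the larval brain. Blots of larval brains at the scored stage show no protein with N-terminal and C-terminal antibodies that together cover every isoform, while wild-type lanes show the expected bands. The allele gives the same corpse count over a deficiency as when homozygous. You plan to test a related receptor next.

**The partial defect justifies testing the related receptor.**

A partial phenotype can be misread when an allele is called null on reputation or staining alone. For example, drpr^Δ5 stains negative but gives bands matching short Draper isoforms in adult heads, and the frameshift drpr^CR1 keeps short isoforms. Although an effect of those leftovers on phenotype is unproven, an unverified allele deserves a blot and a deficiency cross before anyone invokes redundancy.

Your allele has passed both checks. The deciding evidence is the absence of protein in the tissue and stage you score, with antibodies covering all isoforms. An unchanged count over a deficiency would be insufficient alone, but here it agrees with the blots. Making another deletion would only delay the work.

Build the double mutant, and count corpses in wild type, both single mutants and the double at the same larval stage. A defect exceeding that of either single mutant would support a contribution from the second receptor. If the count is unchanged, move to the next candidate.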